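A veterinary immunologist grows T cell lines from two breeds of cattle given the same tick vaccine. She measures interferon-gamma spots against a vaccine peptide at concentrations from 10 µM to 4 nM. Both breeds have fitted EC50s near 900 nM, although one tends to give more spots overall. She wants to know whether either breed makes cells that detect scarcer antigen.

Question 1: Do the matching EC50s settle the matter?

Answer: No. Each line is a mixture of clones, and the majority sets its midpoint. A small, highly sensitive population adds a tail at low doses while leaving EC50 almost unchanged.

Question 2: What should she measure next?

Answer: She should dilute to roughly 10 pM, using lines at matched expansion. Her readout, chosen beforehand, should be the lowest concentration at which raw counts are at least twice the no-peptide count, with about five extra spots and the preceding doses positive. A Mann–Whitney test then compares breeds, with lines positive at the final dilution tied.

Question 3: If the breed with more spots stays positive longer, does it have higher avidity?

Answer: It may not, because twice as many responders can give an endpoint about twofold lower. She needs similar backgrounds and a tail that remains once each curve is divided by its maximum. The approach rests on little evidence, so she should also check that repeat titrations agree.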